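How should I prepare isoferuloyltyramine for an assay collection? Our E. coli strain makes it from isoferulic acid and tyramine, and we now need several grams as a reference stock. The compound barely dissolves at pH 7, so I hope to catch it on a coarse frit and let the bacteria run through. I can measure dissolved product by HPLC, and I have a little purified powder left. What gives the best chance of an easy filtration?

Keep that powder out of the culture. Let the dissolved product overshoot its solubility and precipitate by itself, then vacuum-filter the fresh broth through 16–40 µm sintered glass. Isoferuloyltyramine can filter well this way.

Seeding is the textbook route to larger crystals, but with the related feruloyltyramine it can suppress the overshoot and still clog the filter, with no gain in titer. That evidence is thin and may not transfer to your compound. Consider seeds only if unseeded batches fail, and judge them by filtration time and recovery against an unseeded control.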